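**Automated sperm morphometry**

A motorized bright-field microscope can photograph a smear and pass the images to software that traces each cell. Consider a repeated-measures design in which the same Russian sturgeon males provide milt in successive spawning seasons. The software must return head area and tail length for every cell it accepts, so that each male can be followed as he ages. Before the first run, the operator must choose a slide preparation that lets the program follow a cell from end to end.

Prepare the slides with Spermac. Fix for 5 minutes, dry for 15 minutes at 37 °C, and apply solutions A, B and C for 1 minute each, with a tap-water wash after each. Both head and tail become visible, at dimensions close to those seen by electron microscopy.

Diff-Quik enlarges these heads despite fixation, and plain eosin also swells them. Exposures brief enough to spare the head leave too little tail contrast. Software will faithfully trace a swollen outline, so inspect a few slides for rounded heads before starting the run.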